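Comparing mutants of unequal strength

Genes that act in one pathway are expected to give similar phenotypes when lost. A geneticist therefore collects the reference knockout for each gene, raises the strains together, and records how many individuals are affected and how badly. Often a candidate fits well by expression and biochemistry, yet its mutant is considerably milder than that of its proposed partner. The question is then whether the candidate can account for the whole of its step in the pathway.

Establish that the candidate's allele eliminates the protein before invoking redundancy. Even long-accepted knockouts can retain enough to mask most of a gene's contribution, especially when the coding sequence survives. Inspect the lesion and blot at the relevant stage. If its status is doubtful, delete the coding region or disrupt an essential exon common to all isoforms, then verify protein loss. Score this allele beside the original, the partner's null and wild type. A match with the partner removes the reason to propose redundancy, whereas a persisting gap justifies double mutants with the verified null.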